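Dear student,

Sampling culture medium is supposed to reveal whether brain organoids convert the thyroid hormone T4 into T3. Young organoids can release no detectable T3 although their disrupted tissue makes it, possibly because intact cells retain or destroy it. When a signal depends on a later event, silence cannot exclude the earlier one. That brings me to your plan.

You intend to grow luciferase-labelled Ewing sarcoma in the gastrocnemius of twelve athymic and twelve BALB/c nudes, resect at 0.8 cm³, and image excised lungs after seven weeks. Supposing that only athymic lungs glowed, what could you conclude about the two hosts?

Just as hormone must be made and then escape, tumour cells must lodge and then multiply enough to be seen. You might call BALB/c nudes resistant to metastasis, when you could conclude only that their lungs gave no detectable light.

Indeed, about 60% of that strain can carry metastases with none glowing. The lesions are smaller, probably from slower growth, without evidently affecting fewer mice. Not every laboratory finds this, so test it by looking inside the tissue. Fix all twenty-four sets of lungs, read evenly spaced H&E sections, and cut further levels from negatives. Record lesion size apart from incidence. Treat this as a pilot, and score and power any subsequent BALB/c study on histology.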